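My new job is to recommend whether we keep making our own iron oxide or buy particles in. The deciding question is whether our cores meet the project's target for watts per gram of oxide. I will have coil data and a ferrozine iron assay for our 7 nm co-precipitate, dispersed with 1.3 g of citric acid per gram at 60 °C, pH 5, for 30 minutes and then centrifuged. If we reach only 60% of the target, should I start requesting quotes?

That figure comes from two measurements that see different things. The coil gets heat from magnetic particles, while ferrozine, after digestion, responds to all the iron. With our warm citrate workup, often only half or so of the iron belongs to magnetic particles. Cores that appear to reach 60% could therefore already pass.

I need the magnetic mass in the centrifuged fluid, and its spontaneous moment offers a usable route. I'll run a measured aliquot at 250 K up to 5.5 T, subtract the diamagnetism of the water, and extrapolate the high-field line to zero. Dividing that intercept by aliquot volume and core magnetization gives the oxide concentration, c. My memo must say that I assumed 50 A·m²/kg, because the answer is proportional to that choice. I'll also set 0.7c beside the ferrozine result as a check.

If I can't get magnetometer time, I'll present our usual number as a minimum. Otherwise, I'll base the purchase on whether power/(c × heated volume) meets the target.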